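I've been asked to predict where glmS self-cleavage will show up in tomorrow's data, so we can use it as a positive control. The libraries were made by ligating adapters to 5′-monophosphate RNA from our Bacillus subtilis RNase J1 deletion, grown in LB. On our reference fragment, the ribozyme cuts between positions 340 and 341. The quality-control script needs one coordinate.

I'll enter 343. The product initially starts at 341, but it carries a 5′-hydroxyl and cannot be ligated. In cells without RNase J1, an unidentified activity takes off two nucleotides, here 341 and 342, leaving a monophosphate on 343. I therefore expect a clear peak there and essentially nothing at 341. Testing 341 would make a good library look like a failure. I'll keep the cut annotated between 340 and 341. To verify the original end, I can kinase-treat an aliquot before ligation, which should bring 341 into view.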